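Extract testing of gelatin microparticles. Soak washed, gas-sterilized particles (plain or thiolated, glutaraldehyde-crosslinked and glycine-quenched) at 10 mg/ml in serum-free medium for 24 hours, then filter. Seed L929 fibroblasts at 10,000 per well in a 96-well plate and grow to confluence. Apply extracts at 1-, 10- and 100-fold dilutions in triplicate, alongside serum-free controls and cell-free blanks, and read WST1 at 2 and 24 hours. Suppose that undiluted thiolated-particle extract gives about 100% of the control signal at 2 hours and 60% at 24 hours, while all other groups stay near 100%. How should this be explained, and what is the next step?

WST1 reports total metabolic activity per well, so first consider whether the affected wells simply started with fewer cells. That would require a roughly 40% shortfall confined to one group, despite equal seeding and growth to confluence, and it would already have shown at 2 hours. The normal early reading makes this implausible. Confluent cells in serum-free medium also divide little, so extra growth in the controls is a poor explanation. Any cells lost after exposure are part of the extract's effect.

The signal falls only with time, only with thiolated particles and only at full strength. The thiolated particles therefore release something that is mildly and slowly cytotoxic or metabolically suppressive, and tenfold dilution removes the effect. Residual thiolation reagent or soluble thiolated fragments are plausible candidates. At 60%, the undiluted extract falls below the usual 70% threshold for cytotoxic potential.

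The next step is to wash or dialyse the thiolated particles more thoroughly and retest with a twofold dilution series, adding live/dead staining at 24 hours to distinguish cell death from reduced metabolism.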